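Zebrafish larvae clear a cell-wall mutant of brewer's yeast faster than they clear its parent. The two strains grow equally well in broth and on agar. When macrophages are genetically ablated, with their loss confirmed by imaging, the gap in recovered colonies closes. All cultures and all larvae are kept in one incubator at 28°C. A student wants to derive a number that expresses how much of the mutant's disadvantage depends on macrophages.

Log burden reflects inoculum plus growth minus killing. With equal inocula, D = mean log10 parent burden − mean log10 mutant burden therefore combines differences in growth and killing.

In mice, treatment can alter both. A mutant that is healthy at 37°C may fail near the nightly 38°C, and cyclophosphamide's roughly 1°C cooling could restore its growth.

These larvae, however, stay at 28°C with or without macrophages, exactly where the strains grow equally. Temperature contributes nothing to the change in D. Calculate D(intact) − D(ablated), with a confidence interval, and read it as the macrophage-dependent disadvantage.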